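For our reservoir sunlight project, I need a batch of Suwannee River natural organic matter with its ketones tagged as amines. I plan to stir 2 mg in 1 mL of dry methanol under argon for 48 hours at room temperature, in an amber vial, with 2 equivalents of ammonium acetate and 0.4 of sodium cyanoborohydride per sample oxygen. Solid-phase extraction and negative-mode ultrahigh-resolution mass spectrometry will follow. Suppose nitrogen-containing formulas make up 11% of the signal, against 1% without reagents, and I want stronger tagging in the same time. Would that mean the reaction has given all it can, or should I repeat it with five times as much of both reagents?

The case for completion rests on reagent excess, so the amounts need checking. At roughly 42% oxygen, 2 mg of this material contains about 50 µmol of oxygen. You therefore have about 0.1 M ammonium acetate and 0.02 M cyanoborohydride. Ketones account for only a small share of that oxygen, probably a few micromoles, so neither reagent should run out.

Having enough reagent does not establish that the reaction finishes in 48 hours, however. Ketones and ammonia form only a small equilibrium amount of iminium, which the hydride must then capture. The rate depends on both concentrations, and yours are modest for aromatic or hindered ketones. A fivefold increase in the same volume gives about 0.5 M and 0.1 M, ordinary preparative conditions that methanol can accommodate. Direct reduction to alcohols competes, but raising ammonium alongside hydride should not worsen that competition, and acetate buffering keeps the acidity suitable.

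The 11% figure cannot identify a ceiling either. It is a share of ion signal, and adding an amine changes both extraction recovery and negative-mode response. It could reflect complete conversion of a few reactive molecules or partial conversion of many. Extra salt should largely wash away during extraction, so that is no reason to hold back. The more relevant ambiguity is that cyanoborohydride can supply nitrogen through cyanide addition. Your reagent-free sample cannot reveal this, and a higher loading could increase it, making tagging look better than it is.

Repeat with five times both reagents, about 40 mg ammonium acetate and 6.5 mg cyanoborohydride, in 1 mL for 48 hours. Stronger tagging is likely, though I would not expect a fivefold gain. Run a matched vial with sodium acetate replacing ammonium acetate to gauge the risk of cyanide-derived nitrogen, and acidify for extraction in a fume hood because hydrogen cyanide can be released.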